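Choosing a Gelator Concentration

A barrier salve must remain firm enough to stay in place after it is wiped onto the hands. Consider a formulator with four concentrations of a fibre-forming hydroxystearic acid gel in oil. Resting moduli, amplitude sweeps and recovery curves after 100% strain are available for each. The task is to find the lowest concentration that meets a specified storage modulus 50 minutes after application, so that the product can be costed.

These curves could lead to too little gelator being specified. Fibrillar networks may flow and heal at 100% strain, yet barely rebuild after the much larger strains of wiping. Liquid-like moduli do not establish complete breakdown.

For each concentration, subject fresh material to 700% for 10 minutes, then read G′ after 50 minutes at a common linear strain. Confirm low readings at another gap. Cost the lowest concentration whose recovered modulus meets the specification, and reconsider the gelator if none does. Because 700% is a provisional severity, check the choice with a spread film.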